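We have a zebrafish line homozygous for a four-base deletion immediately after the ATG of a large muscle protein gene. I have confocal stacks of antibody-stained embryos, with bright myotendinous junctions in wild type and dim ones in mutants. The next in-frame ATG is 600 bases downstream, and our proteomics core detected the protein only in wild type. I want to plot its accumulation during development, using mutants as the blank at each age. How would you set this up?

Your mutants' dim staining lies at the junctions, exactly where the protein belongs. An early frameshift can leave some translation even when the next usable ATG is distant, and antibodies can detect amounts that discovery proteomics misses. Blanking on these embryos could shift your curve down by as much as roughly a tenth of wild type. That scale comes from one mammalian protein, so your fish need their own measurement.

1. Check transcript levels by qRT-PCR, and try a second antibody recognizing a region beyond that ATG.
2. Generate a whole-gene deletion, verifying the locus and loss of RNA.
3. Stain age-matched wild-type, frameshift and deletion embryos in one batch. This is the essential experiment. Overexpose the brightest junctions to see whether staining disappears only in the deletion.
4. From separate, unsaturated images, calculate the residual fraction using mean intensities: (frameshift − deletion)/(wild type − deletion).

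If replicate frameshift and deletion embryos match, either can be your blank. While breeding, subtract no-primary controls and report the dim junctions as possible residual protein.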